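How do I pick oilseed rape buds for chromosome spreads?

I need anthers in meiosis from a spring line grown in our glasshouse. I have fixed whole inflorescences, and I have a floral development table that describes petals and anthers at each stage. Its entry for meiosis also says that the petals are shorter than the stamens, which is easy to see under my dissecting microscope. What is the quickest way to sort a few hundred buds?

Best answer: Most people would start by pulling out everything with short petals. Unfortunately, petals remain shorter than stamens for much longer than meiosis lasts. Sharing a row in a table does not mean that two features begin and end together, so that pile can contain premeiotic anthers and released microspores too.

Spend a small part of your collection on calibration. Choose buds across the size range and give each an identifier. From each one, record petal appearance, measure the pistil, and stain an anther to determine its stage directly. Use sections for pistils too small to measure reliably by dissection. Score the anther without consulting the petal description.

Now plot the two organs' states against pistil length, including every bud that disagrees with the table. Reject any petal criterion that extends both before and after meiosis. Sort the remaining material using the length interval in which you actually found meiotic cells, and check one anther before spreading the others.

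That interval will initially rest on few buds, so keep updating it, and recheck it for another line or season.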